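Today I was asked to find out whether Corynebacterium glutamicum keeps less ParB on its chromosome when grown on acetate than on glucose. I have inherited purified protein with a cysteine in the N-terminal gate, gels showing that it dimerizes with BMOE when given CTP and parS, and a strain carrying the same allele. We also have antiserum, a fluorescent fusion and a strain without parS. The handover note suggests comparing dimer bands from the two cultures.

What would a band actually tell me? It counts gates that are shut now, and a protein that shut to load need not stay shut. In B. subtilis, the cellular gate dimer is barely visible despite bright foci, apparently because much of the bound ParB is open. Two faint bands could therefore hide a large difference in binding. I could block hydrolysis, but the B. subtilis E78Q mutant closes largely without parS and changes the binding profile as well.

I don't know that this homolog behaves the same way. I can check by cross-linking cells with and without parS, but my answer shouldn't depend on that.

So I will keep hydrolysis normal and do ChIP-qPCR with the antiserum. For each medium I need recovery relative to input at every parS site, its flanks and a distant locus, minus the matching value from the parS-free strain. For totals, I will sum background-subtracted, spike-in-scaled ChIP-seq signal across whole enriched regions, since peak height also depends on spreading. I will call that relative occupancy and compare it with the share of fluorescence in foci.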